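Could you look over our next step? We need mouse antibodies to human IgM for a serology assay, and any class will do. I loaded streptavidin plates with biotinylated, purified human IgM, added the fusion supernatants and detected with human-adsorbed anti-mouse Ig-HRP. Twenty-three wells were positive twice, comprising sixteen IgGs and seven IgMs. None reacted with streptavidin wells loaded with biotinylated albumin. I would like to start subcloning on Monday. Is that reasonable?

Yes, go ahead. IgM hits would worry me if the antigen were held by polyclonal anti-human IgM. Such sera can grab mouse IgM too, even after adsorption, and an anti-mouse Ig conjugate then reports secretion as though it were recognition. Your antigen is held by streptavidin, so there is no anti-μ antibody on the plate to do that. You can read the seven IgMs just as you read the IgGs and keep your present conjugate.

Here is the plan I would follow.

1. Expand all twenty-three cultures and freeze a vial of each.
2. Subclone by limiting dilution on Monday, starting with the strong, healthy ones.
3. Rescreen the clones in the same ELISA, keeping the albumin wells to exclude binding to biotin or streptavidin.
4. Check that unlabeled human IgM in solution competes for binding, and that human IgG and IgA do not. This will also weed out light-chain binders.
5. Try the survivors in your intended serology format, and choose on their performance there.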